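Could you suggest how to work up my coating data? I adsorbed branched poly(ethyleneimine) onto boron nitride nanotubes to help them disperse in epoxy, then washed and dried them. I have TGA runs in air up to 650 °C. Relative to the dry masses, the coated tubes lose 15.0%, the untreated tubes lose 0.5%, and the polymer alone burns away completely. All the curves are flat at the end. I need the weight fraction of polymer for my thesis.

You can calculate it from those curves with an ordinary blank correction. The time to distrust that approach is when a polyamine sits on oxidized carbon nanotubes. There, the support appears to burn with its coating, which inflates the loss and makes nitrogen analysis the better measure. Your tubes are boron nitride, which has no carbon framework to burn and resists oxidation in air well beyond your final temperature.

Read all three losses over the same interval, from the dry baseline to the final plateau. Then use polymer wt% = 100 × (L_coated − L_tubes)/(L_polymer − L_tubes), where L is the percentage of dry mass lost. Your figures give 100 × (15.0 − 0.5)/(100 − 0.5), or about 14.6% polymer, with nanotubes making up the remaining 85.4%.

Repeat the run on two more portions of the powder so that you can quote a mean and a spread. In the thesis, give the gas, heating rate, drying conditions and temperature interval alongside the result. No further technique is needed for this number.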